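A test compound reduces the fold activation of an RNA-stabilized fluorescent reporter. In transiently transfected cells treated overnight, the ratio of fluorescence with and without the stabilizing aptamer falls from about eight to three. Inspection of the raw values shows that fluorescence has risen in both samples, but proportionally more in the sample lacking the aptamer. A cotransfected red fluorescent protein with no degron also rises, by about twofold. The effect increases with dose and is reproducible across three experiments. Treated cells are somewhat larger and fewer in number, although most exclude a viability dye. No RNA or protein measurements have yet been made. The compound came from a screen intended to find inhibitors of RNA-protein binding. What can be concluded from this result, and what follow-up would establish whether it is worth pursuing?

The result does not show inhibition of RNA-protein binding. A specific inhibitor should lower fluorescence with the aptamer and leave the other signals largely unchanged. Here everything rises, and the ratio falls because the background rises most. The twofold rise in red suggests cell cycle arrest or increased expression. Increased expression alone could explain the lost contrast, because unbound reporter accumulates once synthesis outpaces degradation. The compound may also impair degradation directly. Weak binding inhibition could still be hidden underneath.

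I would follow up in this order:

1. Measure treated untransfected cells in both channels to exclude compound fluorescence, and reanalyse existing data as background-subtracted reporter over red in cells of similar size.
2. Test binding directly by fluorescence polarization or gel shift, using purified RNA and labelled peptide. Include unlabelled peptide as a positive control and an unrelated RNA-protein pair for specificity. This is the deciding experiment.
3. Run a 4 to 6 hour dose response alongside an unrelated degron reporter, with 10 µM MG132 for comparison, and measure reporter mRNA by RT-qPCR. Stabilization of both reporters with unchanged mRNA indicates a general degradation defect, which a ubiquitin blot or cycloheximide chase can support. If mRNA rises, check whether a weaker promoter restores contrast in treated cells, which would suggest overload.
4. If binding is inhibited, measure aptamer levels by RT-qPCR and test cellular binding by RNA immunoprecipitation.

Pursue the compound if it selectively disrupts binding at concentrations below those affecting growth and the red control. Otherwise, drop it and rescore the screen for hits that selectively lower the aptamer-containing signal.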